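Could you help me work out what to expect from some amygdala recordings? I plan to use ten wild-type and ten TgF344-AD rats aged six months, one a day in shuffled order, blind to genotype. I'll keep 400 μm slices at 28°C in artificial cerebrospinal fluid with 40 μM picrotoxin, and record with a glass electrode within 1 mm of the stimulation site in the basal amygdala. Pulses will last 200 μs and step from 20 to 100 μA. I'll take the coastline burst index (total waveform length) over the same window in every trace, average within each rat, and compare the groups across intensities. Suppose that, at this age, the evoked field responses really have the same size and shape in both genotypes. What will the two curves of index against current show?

The two curves should rise together and overlap within sampling error, with no systematic genotype difference or genotype-by-current interaction. Stronger pulses recruit more fibres and neurons, and with GABA-A inhibition reduced by picrotoxin, the responses should become larger and more burst-like, possibly levelling off towards 100 μA.

Coastline sums the point-to-point changes in a trace, so responses of the same size and shape, measured over the same window, give the same expected value. Background noise also adds length, which lifts the curves above zero even at the weakest stimulus, and it will vary somewhat from day to day. To separate the groups systematically, though, it would have to be consistently greater in one genotype. Your shuffled order spreads noisy days across both groups, and blinding keeps electrode placement and slice selection independent of genotype. That variation therefore goes into the scatter among the ten rats per group, which your comparison already accounts for. Expect small chance gaps between the means around one shared input-output curve.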